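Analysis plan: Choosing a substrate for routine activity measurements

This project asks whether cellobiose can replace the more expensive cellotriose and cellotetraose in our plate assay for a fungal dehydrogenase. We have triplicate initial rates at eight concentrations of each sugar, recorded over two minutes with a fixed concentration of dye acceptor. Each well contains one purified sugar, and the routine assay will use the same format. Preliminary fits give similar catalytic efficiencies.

We will base the choice on conventional single-substrate kinetics. Such constants can mislead when used to predict consumption in a pool of oligosaccharides, especially over long conversions with a recycled acceptor, where longer chains may go first. Both our data and their intended use involve one sugar per well for two minutes. The constants therefore apply directly, and no competition experiment is planned.

1. We will subtract the sugar-free blank and confirm that each trace is linear over the fitted interval.
2. We will fit v = kcat[E][S]/(KM + [S]) to each sugar by nonlinear regression, checking that the concentrations bracket KM and inspecting the residuals for substrate inhibition.
3. We will report kcat, KM and kcat/KM with 95% confidence intervals, labeled as apparent values at the stated acceptor concentration.
4. We will adopt cellobiose if a nearly saturating, noninhibitory concentration gives a signal well above the blank and proportional to the amount of enzyme.

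If the final efficiencies remain close, we will describe them as similar under these assay conditions.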